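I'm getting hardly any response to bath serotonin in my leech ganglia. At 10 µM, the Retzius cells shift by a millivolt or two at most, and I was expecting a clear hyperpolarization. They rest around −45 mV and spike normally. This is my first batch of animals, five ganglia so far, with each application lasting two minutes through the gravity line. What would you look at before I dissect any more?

Check your electrode solution first. Serotonin hyperpolarizes Retzius cells mainly by opening chloride channels, and leakage from a 3 M KCl electrode can bring the chloride reversal potential close to rest, hiding the response. If you use KCl, switch to 3 to 4 M potassium acetate and impale a fresh cell.

Next, too little drug may be arriving. Dead volume can consume much of a two minute application, and slow arrival favors desensitization. Time the exchange with dye, then try 100 µM for five minutes, with at least fifteen minutes of washing. Make the serotonin that day and protect it from light, since it oxidizes.

One ganglion should separate these possibilities. Give small hyperpolarizing pulses, around 0.5 nA, throughout, and apply serotonin at rest and again near −65 mV. If input resistance falls with little voltage change at rest, and a depolarization appears at −65 mV, the receptors work and the problem is driving force. If nothing changes, pipette 100 µM directly beside the ganglion. A response then points to your perfusion.

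Should that fail too, open the capsule over the somata and puff serotonin onto them, using high magnesium saline (about 20 mM) to suppress opposing synaptic input. A less likely possibility is that the ganglion's own serotonin already saturates the response. Magnesium reduces that release too, so if it restores the response, retest in normal saline after depleting serotonin with reserpine before concluding that synaptic input was responsible. With normal resting potentials and spikes, I wouldn't blame the animals or your dissection yet.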